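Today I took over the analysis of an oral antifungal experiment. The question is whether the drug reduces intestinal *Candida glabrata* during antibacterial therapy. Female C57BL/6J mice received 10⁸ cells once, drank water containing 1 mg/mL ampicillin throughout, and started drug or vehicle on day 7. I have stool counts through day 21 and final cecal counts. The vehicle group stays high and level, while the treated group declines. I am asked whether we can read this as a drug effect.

Gut counts of this yeast depend heavily on whether the resident bacteria are intact. When they are, cecal carriage may be only about 10³ CFU/g, and the evidence that it lasts three weeks comes from a single facility. Elsewhere the yeast can disappear unaided within days. For a question about an undisturbed gut, I would therefore check persistence in our own mice on plain water first.

These animals drank ampicillin throughout, and antibacterial therapy is the condition we mean to model. We have no intact community to preserve. The steady vehicle counts also show that the yeast persists here without the antifungal.

I can use the ordinary comparison. I will calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × sample grams), then compare log burdens between groups, allowing for cage and repeated sampling. Any blank plates will be reported as below detection. A clear reduction relative to vehicle supports a drug effect in ampicillin-treated mice.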